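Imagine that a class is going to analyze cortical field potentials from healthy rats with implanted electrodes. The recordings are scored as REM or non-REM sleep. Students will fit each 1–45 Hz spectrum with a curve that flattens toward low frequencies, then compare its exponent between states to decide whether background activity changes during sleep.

**1. Would equal exponents show that nothing changes?**

No. A spectrum's bend can move while its exponent holds steady. This happens across sleep stages in human intracranial recordings, which is a reason to check in rats.

**2. What should the students calculate?**

From log10 P(f) = b − log10(k + f^χ), they should obtain knee frequency, k^(1/χ), and compare it between states. They should also refit with k = 0 and report both exponents. That straight line steepens when the bend drops, even at constant χ.

**3. How should they decide what to conclude?**

Within each state, they compute BIC = N·ln(MSE) + p·ln(N), using N frequency bins, mean squared error MSE, and p equal to three per peak plus two (line) or three (curve). If the line scores lower, they use its exponent.

Otherwise, they measure slopes well below and above the knee. Missing plateaus, unequal upper slopes or insufficient range make the knee descriptive, and they report whichever slopes are measurable. If the knee moves while plateaus persist and upper slopes match, they report a knee shift.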